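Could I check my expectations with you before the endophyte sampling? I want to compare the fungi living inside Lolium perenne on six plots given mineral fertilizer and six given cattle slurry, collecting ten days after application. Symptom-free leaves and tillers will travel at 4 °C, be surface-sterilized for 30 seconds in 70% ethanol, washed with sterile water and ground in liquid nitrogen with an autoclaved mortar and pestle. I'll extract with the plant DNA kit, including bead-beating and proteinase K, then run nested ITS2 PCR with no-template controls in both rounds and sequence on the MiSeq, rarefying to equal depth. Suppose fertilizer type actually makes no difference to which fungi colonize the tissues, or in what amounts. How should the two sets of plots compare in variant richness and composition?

The fungal DNA on a harvested tiller comes from internal colonists, surface residents and anything recently deposited. Slurry adds DNA from gut, feed and storage fungi, whereas mineral fertilizer adds essentially none. After ten days, rain and new growth will have reduced this residue, but some is likely to remain on older leaves and in sheaths.

Thirty seconds in ethanol kills many surface cells but does not destroy their DNA, and water removes only loose material. Grinding, bead-beating and proteinase K then release the remainder, including DNA from tough spores, into the same extract as the endophytes. Because fungal biomass inside healthy leaves is often low, even slight residue can supply an appreciable share of the template. Nested PCR amplifies both sources, no-template controls stay clean because the contamination arrives on the plant, and rarefaction preserves its share of reads.

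The two sets of plots will therefore probably differ despite identical colonization. Slurry plots should show shifted composition, with dung-associated variants and most likely higher richness, although a dominant contaminant could instead crowd out rare variants. Add a validated hypochlorite step with thorough rinsing, favor leaves that emerged after spreading, and sequence the slurry and surface washes before attributing any difference to endophytes.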